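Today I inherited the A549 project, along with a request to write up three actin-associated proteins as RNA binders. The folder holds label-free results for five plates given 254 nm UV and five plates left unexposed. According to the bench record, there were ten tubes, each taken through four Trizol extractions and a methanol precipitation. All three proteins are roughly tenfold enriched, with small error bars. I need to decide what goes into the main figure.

Ten tubes means that the controls never shared an extraction with crosslinked material. That matters because complexes bring additional free protein into the interphase. My tenfold enrichment could be UV-dependent carryover, which would give small error bars too and could survive four extractions. I can only write "UV-enriched candidates" today.

My first priority is a background I can trust. I will grow SILAC pairs, irradiate one partner, and merge equal amounts before Trizol touches them. Whatever drags free protein along will then act on both labels.

I also need to replace the methanol precipitation, since it recovers unbound protein. I will emulsify the guanidinium-phenol suspension with chloroform, add lithium chloride in isopropanol, and gently invert and rest for a minute, at least five times over. Then I will vortex, pellet, rinse in 95% methanol, deplete DNA, and repeat. I want conditions that keep RNA while shedding RNase-insensitive protein.

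Calling the irradiated intensity CL and its partner nCL, I get bound-to-free S/N from (CL − nCL)/(2 × nCL). The bound proportion in the tube, though not in the cell, is (CL − nCL)/(CL + nCL). Total bound intensity over total intensity tells me whether purity approaches 90%. I will plot S/N against abundance with known binders marked, doubting anything faint or below 1. Any later comparison of conditions needs values above 3.

The main figure has to be the gel. I will reserve material before adding protease, split it equally, treat half with RNase, and blot both halves. Releasing RNA should return protein to its usual position, and I can score that band as (treated − untreated)/untreated. I need unexposed material, nucleolin that shifts, β-tubulin that does not, and an RNA stain showing digestion.

Only proteins that shift get called binders. I cannot rule out the others, so I will propose an independent in-cell test for them.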